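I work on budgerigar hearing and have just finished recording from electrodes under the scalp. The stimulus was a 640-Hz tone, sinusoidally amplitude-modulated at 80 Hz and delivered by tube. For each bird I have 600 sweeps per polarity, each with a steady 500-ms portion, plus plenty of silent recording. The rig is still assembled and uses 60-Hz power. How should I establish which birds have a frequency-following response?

A quick count of peaks at 640 Hz could label responding birds as nonresponders. Your sound also has sidebands at 560 and 720 Hz, and locking to a sideband is a frequency-following response even when the carrier is undetectable. Here is how I would proceed.

1. Fix the targets before viewing spectra. Discard 720 Hz, the twelfth mains harmonic, and keep 560 and 640 Hz. The sideband supplements the carrier and cannot replace it. Treat the 80-Hz envelope response as a separate question.

2. Average each polarity in the time domain, then take the difference. Adding would cancel both targets. Subtraction is especially important for you, because 560 and 640 are multiples of 80 and overlap envelope harmonics.

3. Fourier-transform the 500-ms portion with no padding. It holds exactly 280 and 320 cycles of your targets.

4. Divide each target's power by the mean of the nearest 20 usable bins. Pass over other response frequencies and mains harmonics, including 540 and 660 Hz. If the noise is locally flat, this ratio follows F(2, 40) when there is no response.

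5. Call a bird positive when either ratio exceeds 4.05, which splits the 0.05 error rate between two tests. Use that cutoff for every bird.

6. Put sets of 1,200 silent epochs through the entire procedure, including the subtraction, to estimate false positives. Also record with the tube clamped. Earphone leakage contains sidebands too, so a 560-Hz peak is not automatically neural.

7. List the passing frequencies by bird. Where there are none, inspect the noise floor and the number of retained sweeps, then report "not detected." That does not establish hearing loss.

Evidence for sideband-only responders is limited and comes from human listeners. Counting the birds that pass only at 560 Hz, and retesting them if possible, will show how much it matters in your flock.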